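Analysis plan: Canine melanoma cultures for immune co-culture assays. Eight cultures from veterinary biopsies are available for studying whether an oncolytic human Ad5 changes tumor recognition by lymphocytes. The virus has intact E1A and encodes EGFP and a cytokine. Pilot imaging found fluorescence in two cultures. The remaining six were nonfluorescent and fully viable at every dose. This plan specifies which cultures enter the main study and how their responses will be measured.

The six nonfluorescent cultures have never been tested for early viral gene expression. In mouse tumor cells, infection can halt with E1A present but no EGFP, hexon or death, while MHC I and CD80 rise and tumors remain treatable. Selecting on fluorescence could therefore exclude useful cultures, so eligibility will rest on E1A.

1. **Exposure.** All eight cultures and a permissive human line will receive 0, 10, 100 and 1,000 PFU per cell. A sample washed and collected immediately will define inoculum carryover.

2. **Primary readout.** We will assess E1A by Western blot at 24 and 48 hours. Equivocal bands will go to RT-qPCR with a no-reverse-transcriptase control. Viral DNA will not count, because particles stuck to the surface also contain it.

3. **Eligibility.** Every culture with newly expressed E1A will be included. Exclusion requires undetectable E1A at 1,000 PFU per cell and a successful positive control. Runs with failed controls will be repeated.

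4. **Permitted uses.** EGFP, cytokine, hexon and viability will be recorded through day four. Conclusions about payload activity, spread or lysis will be restricted to cultures supporting those processes.

5. **Surface response.** Live cells will be stained for MHC I and CD80 with canine-reactive antibodies at about 100 PFU per cell, while E1A is detectable. No EGFP gate will be applied. For each of three independent experiments, fold change will equal (treated median fluorescence − background) / (mock median fluorescence − background).

6. **Function.** Co-cultures will compare lymphocyte killing of tumor cells given vehicle, live virus, UV-inactivated virus or unarmed vector. CD8-depleted effectors will test dependence on those cells. Efficacy claims will await confirmation in immunocompetent hosts.

7. **Limits.** The rationale rests on a single mouse line and backbone, so canine responses must be measured directly. E1A will be interpreted as evidence of entry, without assuming that it causes immunity.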